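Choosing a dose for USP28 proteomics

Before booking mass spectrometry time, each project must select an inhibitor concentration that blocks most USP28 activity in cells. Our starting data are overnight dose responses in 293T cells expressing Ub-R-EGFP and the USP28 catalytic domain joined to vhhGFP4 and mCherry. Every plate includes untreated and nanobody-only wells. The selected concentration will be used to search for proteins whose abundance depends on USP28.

1. Compare catalytically dead and active fusions at similar mCherry levels. Tight tethering can preserve nearly all the fluorescence without catalysis, an effect that nanobody-only wells understate.
2. If both glow, set the existing curves aside. They can hide inhibition and encourage overdosing.
3. Rebuild both with vhhGFP4 R35Q. This weakens binding enough to make rescue catalytic while still delivering the enzyme.
4. Require a dim dead fusion and a bright active fusion that responds to a known inhibitor, since this verifies the repair.
5. Titrate again and select the dose from the new curve.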